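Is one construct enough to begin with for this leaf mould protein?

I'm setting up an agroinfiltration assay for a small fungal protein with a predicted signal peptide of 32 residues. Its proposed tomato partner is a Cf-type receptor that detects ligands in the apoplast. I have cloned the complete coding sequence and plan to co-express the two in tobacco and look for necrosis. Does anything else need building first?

Go ahead with what you have. A series of N-terminal deletions is useful when the receptor sits inside the cell, where leaving the signal peptide on can prevent recognition and cutting too far can destroy it. Your receptor detects its ligand in the apoplast, so the protein needs a functional signal peptide to get there. You therefore have no deletion boundary to choose. Express the complete protein with and without the receptor, include an established pair, and look for repeatable necrosis that requires the receptor.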